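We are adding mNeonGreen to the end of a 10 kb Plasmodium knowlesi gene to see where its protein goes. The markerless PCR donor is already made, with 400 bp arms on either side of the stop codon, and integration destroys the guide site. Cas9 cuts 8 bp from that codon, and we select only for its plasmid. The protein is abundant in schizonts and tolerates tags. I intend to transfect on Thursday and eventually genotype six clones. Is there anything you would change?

Rebuilding this donor because the gene is 10 kb long would confuse gene length with the distance between the cut and the arms. That distance matters when it runs to kilobases, as in a whole-gene deletion with a central guide. There, going from 400 to 800 bp arms can raise the edited fraction severalfold. Your cut is 8 bp from the insertion point, so both arms are beside it and extra length would add little.

Go ahead on Thursday. Expect recovery in roughly two weeks, with something like three quarters of the parasites edited, although guides and loci vary. Once the culture is back, count the proportion of schizonts that fluoresce and call it p.

For a 95% chance of at least one tagged clone, you need ln(0.05)/ln(1 − p) clones. That rounds up to three at p = 0.75, and your six would still suffice at one half. Verify both junctions and the absence of the untagged allele in each clone, since the bulk culture often retains wild-type parasites.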